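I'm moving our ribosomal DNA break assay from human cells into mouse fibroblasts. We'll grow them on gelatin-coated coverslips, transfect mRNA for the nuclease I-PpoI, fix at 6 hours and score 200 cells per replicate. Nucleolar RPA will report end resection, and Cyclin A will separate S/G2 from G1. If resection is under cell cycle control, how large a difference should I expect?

You are starting a process and looking just once, well after it gets going. Whatever distinguishes its opening phase has had time to fade or even out. Microbiologists meet this with the brown pigment pyomelanin: its precursor can be plentiful at first colour yet missing from a dark culture, probably through oxidation, so a late sample suggests the wrong pathway.

What you stand to lose is the head start of S/G2. In human cells, nucleolar RPA is largely confined to that group for 2 hours, but G1 joins in from about 4, possibly because I-PpoI keeps recutting repaired sites. I suspect you will see a small difference, or none, even if control is strong. Mouse timings need checking, though.

Since a lone 6-hour sample can hide the dependence, fix at 0, 1, 2, 4 and 6 hours. Confirm comparable damage in both groups with γH2AX, set the RPA threshold using inactive nuclease, and plot the positive fraction of damaged cells for each group. Make your main comparison at the earliest time when both are damaged and S/G2 shows RPA above background, and report any later G1 signal separately.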